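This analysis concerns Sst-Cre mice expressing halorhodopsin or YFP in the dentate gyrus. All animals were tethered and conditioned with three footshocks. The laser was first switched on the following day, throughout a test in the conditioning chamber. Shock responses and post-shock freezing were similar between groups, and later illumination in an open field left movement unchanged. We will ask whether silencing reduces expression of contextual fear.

We will compare percent test freezing between groups using Welch's t-test, with one value per mouse, and report the difference with its confidence interval.

When silencing accompanies shocks, retrieval can come to depend on that silencing, making a stored memory look absent without light. Evidence for this varies across labs, so such designs need their own counterbalanced OFF-ON-OFF checks in novel and training contexts. Here, conditioning preceded all illumination, so silencing could not have become part of the memory. Reinstatement tests are unnecessary, and lower freezing will be read as reduced fear expression.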